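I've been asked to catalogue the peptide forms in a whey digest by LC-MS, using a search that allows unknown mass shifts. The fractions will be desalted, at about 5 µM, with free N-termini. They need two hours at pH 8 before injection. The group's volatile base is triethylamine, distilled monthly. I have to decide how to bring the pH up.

Sodium adducts would be the obvious nuisance, but desalted fractions and a volatile base should keep those down.

What bothers me more is that I'll be counting molecular forms after soaking them in something I assume is otherwise inert. If a treatment has a second reactivity, it splits one compound into a family, and the detector can't say when the relatives arose. Chemists meet this when hydrochloric acid, used to strip a protecting group, also swaps a ring's bromine for chlorine, probably by reversing the bromination.

My equivalent is the base, with an exposed amine on every peptide. The catalogue would grow too long, the unmodified peptides would read low, and I might report my own handling as a property of whey.

The specific hazard is acetaldehyde, which triethylamine can carry even after distillation. It forms a Schiff base at the N-terminus, adding 26.016 Da. Switching to trimethylamine or tripropylamine would only move the shift to 12 or 40.

So I'll add n-propylamine at 8 mol% of the triethylamine, wait 20 minutes at room temperature, and only then adjust the fractions. I don't know how much adduct dilute base would give, so I'll first try one pure peptide with untreated, pretreated and no base. Any +26 peak should be confined to the untreated tube.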